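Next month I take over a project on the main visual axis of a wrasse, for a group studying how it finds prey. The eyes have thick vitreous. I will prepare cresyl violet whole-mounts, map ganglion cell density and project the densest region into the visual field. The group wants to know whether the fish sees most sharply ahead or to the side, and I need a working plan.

The axis depends on where the maximum falls. If cells at the true peak are too pale to count, a better-stained region could win and point me in the wrong direction. Picasso triggerfish can retain vitreous along the central meridian, and mounts with remnants can stain too weakly to count. For my wrasse, that is something to anticipate and look for.

Inspection is cheap. Before counting, I'll draw any remnants and compare the meridian and expected peak with the periphery. Faint areas will be missing data, however normal the edges look.

For pale tissue under remnants, obstruction by vitreous is my favoured explanation over an unrelated staining fault. For a patchy map with a low peak, vitreous, a grid that misses the summit and undercounting of crowded cells are all candidates.

If staining is uneven, I'll try better removal first. Before committing many more animals, I'll clear one retina especially thoroughly in a few fish, prepare the partner normally, stain both together and count blind on one grid. Pale, low-count patches that track remnants and vanish after clearing would point to vitreous. I'll assign an axis only from evenly stained retinas, with the peak resampled at half spacing.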